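A pooled stem cell screen is supposed to reveal which transcription factors drive differentiation. The powerful ones work within a day. Their cells then grow poorly and die more often, while undifferentiated cells multiply around them, so harvesting days later makes strong factors easy to miss.

Manganese tracing is supposed to reveal where a brain region sends its axons. After a tiny injection into mouse cortex, some targets light up on MRI within hours and fade overnight, probably because clearance outruns delivery. In each method, later events wipe out part of an early answer.

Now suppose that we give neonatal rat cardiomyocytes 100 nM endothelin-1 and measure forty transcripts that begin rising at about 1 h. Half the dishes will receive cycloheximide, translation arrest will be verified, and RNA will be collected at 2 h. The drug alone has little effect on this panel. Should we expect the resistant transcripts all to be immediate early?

Notice the delay between the response starting and our reading it. Wherever compensation can act during such a delay, we underestimate the original effect. Endothelin-1 sets things going, like the factor or the injection. Inhibition of induction is the signal at risk. What erases it is continued RNA accumulation, probably encouraged by stress kinases and the absence of newly made repressors. So expect the resistant group to overstate the number of immediate early transcripts.

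Looking unaffected at 2 h is insufficient, even when cycloheximide alone does little. Some such transcripts are inhibited by 20–80% at 1 h and are probably second phase, needing new protein for full induction. Collect untreated, stimulated, drug-only and combined dishes at 1 h too. At each time, divide the induction remaining with the drug by the induction without it. Require more than 80% to remain at both times before calling a transcript immediate early.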